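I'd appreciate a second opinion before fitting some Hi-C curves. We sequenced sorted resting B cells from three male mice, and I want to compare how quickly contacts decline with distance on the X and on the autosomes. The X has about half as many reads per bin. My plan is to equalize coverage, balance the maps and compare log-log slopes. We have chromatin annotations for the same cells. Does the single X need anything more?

Your plan is sound. Copy number calls for an additional control where homologs pair along their length in somatic cells, as in flies. There, a chromosome without its partner is predicted to refold and show shallower decay even at unchanged activity. Your cells are mouse B cells, whose homologs normally occupy separate territories. Each autosome already folds without a partner, just as the X does, so there is no loss of pairing to simulate.

Downsample raw cis counts to equal coverage per bin, then balance each chromosome separately with the first two diagonals excluded. Take the median contact signal at every separation and fit log P = a + b log s over a range that looks linear for all the chromosomes being compared. Do this for each mouse.

Judge the gap between the X and the autosomes against the spread among autosomes, and check that it survives a second normalization. If it does, report it as a folding difference and use your annotations to ask whether chromatin composition accounts for it.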